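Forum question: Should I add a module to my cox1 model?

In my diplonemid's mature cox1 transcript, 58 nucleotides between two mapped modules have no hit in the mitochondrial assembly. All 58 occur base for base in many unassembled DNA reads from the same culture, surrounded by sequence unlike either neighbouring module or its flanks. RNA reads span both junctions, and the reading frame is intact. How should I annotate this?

Best answer: The usual approach is to assign such a stretch its own module, and its weakness is that an edited end of a neighbour can look just the same. Dense A-to-I and C-to-U changes stop aligners early, leaving transcript sequence that seems to have no DNA source. In that situation, you would first extend both neighbours into their flanks while allowing those two substitutions.

Your stretch, however, is present letter for letter in DNA reads, in a genomic context of its own. Editing has not hidden it, and an exact match of that length is no plausible accident. The assembly simply left out its source, so go ahead and treat it as a separate module.

Collect the matching reads and any mates, assemble them, and align the transcript to the resulting contig. Set the boundaries from that alignment and your junction-spanning RNA reads, flagging any base that either adjacent module could supply. Then add the contig to the assembly, raise the count by one and renumber the downstream modules.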